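A cell biologist used to human serum would assume that the transporter ABCA1 drives much of the cholesterol release from stimulated macrophages. With mouse serum, that overstates its share severalfold, possibly because its preferred acceptor is scarcer.

Similarly, earthworm testers moisten soil to a percentage of capacity that suits artificial soil. Natural soils grip water in finer pores, so the same percentage can leave the worms parched. Each expectation conceals an assumption about composition.

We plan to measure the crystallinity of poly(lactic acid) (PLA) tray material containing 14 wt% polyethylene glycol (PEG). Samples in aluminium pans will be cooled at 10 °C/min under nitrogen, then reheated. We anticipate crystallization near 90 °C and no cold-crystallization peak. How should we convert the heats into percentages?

Conversion requires a crystal form, and the usual guide to form comes from another composition, so it will tend to return that composition's answer.

| Source | New case | Risk |
|---|---|---|
| Human serum | Mouse serum | Transporter overrated |
| Artificial soil | Natural soil | Available water overrated |
| Neat PLA, α′ below 100 °C | PEG blend | α′ overrated |

Since α′ melts with less heat, wrongly choosing it inflates crystallinity by about 30% of its value.

**What to learn:** PEG permits α below 100 °C, and an exotherm before melting may reflect α′ that grew unnoticed on reheating. Neither sign identifies the cooled crystals.

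**What to do:** Assign each step separately, preferably by diffraction. Otherwise, state that you assume α for cooling and α′ for reheating gains. Divide the cooling heat per gram of PLA by α's enthalpy, about 103 J/g at 90 °C, and hold that fraction fixed when calculating the gains.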